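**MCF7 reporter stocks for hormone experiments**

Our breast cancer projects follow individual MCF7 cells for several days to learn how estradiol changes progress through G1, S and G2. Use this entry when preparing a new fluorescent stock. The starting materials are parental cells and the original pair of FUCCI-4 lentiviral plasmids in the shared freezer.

1. **Remove H1-Maroon1 before packaging.** Verify the EcoRI sites, digest, purify and recircularize the backbone, then sequence it. Left in, this fusion can hold back proliferation in stably transduced U2OS. The evidence is slim and does not establish harm in MCF7, but the other three reporters stage MCF7 interphase, so the risk is unnecessary.
2. Add neomycin resistance to the SLBP vector and hygromycin resistance to its partner, because no constant color remains for selection.
3. Transduce with both and select for four to seven days. Start around 200 µg/mL G418 and 150 µg/mL hygromycin, adjusting by kill curve because sensitivity varies.
4. **Sort cycling cells, discarding the Geminin-low cluster highest in Cdt1 and SLBP.** Although it passes for strongly labeled G1, it tends to contain dormant or senescent cells. Look for large nuclei, high p21 and low Ki67 in a parallel culture to place the boundary.
5. Confirm that growth matches parental MCF7, since a sluggish stock could obscure hormone responses. Anyone needing a chromatin marker should compare lines with and without it.
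6. Freeze early and replace working cultures within a month to limit drift.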